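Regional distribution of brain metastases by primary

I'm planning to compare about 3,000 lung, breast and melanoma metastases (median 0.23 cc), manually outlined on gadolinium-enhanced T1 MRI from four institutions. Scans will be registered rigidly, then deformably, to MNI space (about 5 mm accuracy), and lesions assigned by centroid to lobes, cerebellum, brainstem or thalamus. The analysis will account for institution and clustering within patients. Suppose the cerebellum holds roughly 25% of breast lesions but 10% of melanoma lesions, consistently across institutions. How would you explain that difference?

I first wonder whether lesions could be landing in the wrong region. A 0.23 cc lesion is about 8 mm across, so a 5 mm error could move its centroid across the tentorium. But the cerebellum is roughly 10 cm wide, only boundary lesions are vulnerable, and registration doesn't know the primary. Creating a 15-point gap would require about three in five cerebellar melanoma lesions to be misplaced from a true 25% share, with breast lesions spared. That is implausible, especially across four institutions.

If I follow a tumour cell, blood flow delivers it within seconds to a small vessel, whatever its origin. It then spends days surviving arrest and crossing the wall, and months growing among local vessels and glia. What I see on MRI is therefore successful colonisation, and flow alone shouldn't separate the primaries this much.

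I would read the difference as real, most likely reflecting primary-specific compatibility with regional vessels and tissue. The cerebellum is roughly a tenth of brain volume, so breast lesions look enriched there, while melanoma is about proportional and comparatively more supratentorial. These shares establish a relative preference, though they can't identify whether arrest, survival or outgrowth produces it.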